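Two-colour super-resolution microscopy is meant to tell us whether a protein belongs to caveolae, tiny pits in the cell membrane. But these often adjoin a different kind of pit, coated with clathrin, and protein on that neighbour's rim can overlap the caveola. You have to label clathrin too, and see whether the association survives away from it.

Now take purified photosynthetic complexes. Loose pigment clings to them in unequal amounts, so subtracting a normal spectrum from a mutant's can suggest that built-in pigment has changed. Another gentle purification shows which differences persist. In both cases, the measurement awards a structure whatever happens to be next to it.

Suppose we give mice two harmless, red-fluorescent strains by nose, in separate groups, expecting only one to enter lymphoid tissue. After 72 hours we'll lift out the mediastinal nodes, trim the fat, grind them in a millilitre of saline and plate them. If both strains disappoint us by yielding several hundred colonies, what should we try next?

Notice that grinding, like a blurred image, merges a structure with its neighbours. Our caveola is the lymphoid tissue. Our clathrin rim, or loose pigment, is the population on the capsule and in attached lymphatics. Entry will be overstated, and we might abandon a real difference between strains.

Could we clean the sample further, as with the pigment? Trimming and rinsing are unlikely to remove every outside bacterium, so we should borrow the microscopist's remedy.

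A node can give up to about a thousand colonies with hardly any bacteria inside. Dose additional mice and fix their nodes with the surroundings attached. Cut 10 µm sections at several depths, stain B-cell zones with B220 and T-cell zones with CD3, and tile each entire section. Count bacteria separately in those zones, the capsule and its underlying sinus, and the attached tissue. Claim live delivery for a strain only when positive cultures accompany intact bacteria in the lymphoid zones.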